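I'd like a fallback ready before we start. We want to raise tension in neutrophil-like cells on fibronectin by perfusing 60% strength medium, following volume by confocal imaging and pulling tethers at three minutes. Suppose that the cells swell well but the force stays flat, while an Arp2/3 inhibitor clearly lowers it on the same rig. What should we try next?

Most people would blame an insensitive trap, but in your scenario it picks up the inhibitor's effect.

Consider instead that you are imposing a size and hoping for a force. In anything that keeps extra material gathered up, those two can be uncoupled over a wide range, with resistance climbing only once the gathers are gone.

Your cells keep their extra membrane in surface folds, amounting to roughly 100% of the apparent area in neutrophils. At 60% strength, even ideal swelling gives only about 1.7 times the volume, or 40% more area. The folds can probably release that at nearly constant tension. A flat reading could therefore be correct, and you could lose weeks troubleshooting it.

These cells can swell substantially, even in half-strength medium, without a lasting rise in tension. Not every lab finds this, so map the response in yours. Try a series such as 50%, 40% and 30% strength, pulling from the same cells before and after, alongside an isotonic exchange. Estimate the area ratio as the volume ratio to the two-thirds power, and plot force against it to see where the plateau ends. Check integrity by dye exclusion at each strength, because a useful window before damage isn't guaranteed. Then adopt the mildest dilution that gives a measured increase in intact cells, and attribute effects to tension only under conditions where you have seen that increase.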